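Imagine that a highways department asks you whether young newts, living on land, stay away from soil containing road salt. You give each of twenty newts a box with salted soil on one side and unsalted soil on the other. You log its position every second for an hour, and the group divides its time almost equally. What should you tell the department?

Record for a full day and night before you answer. Newts may need time to explore and choose a resting place, so an even first hour is inconclusive, and its confidence interval cannot rule out strong avoidance later. Duration matters far more than frequency, so take one picture every 15 minutes, using infrared after dark. Ignore boundary positions, calculate each newt's percentage on salt, and test those percentages against fifty. This advice rests on toads, so plot your cumulative percentage and keep recording if it still drifts.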